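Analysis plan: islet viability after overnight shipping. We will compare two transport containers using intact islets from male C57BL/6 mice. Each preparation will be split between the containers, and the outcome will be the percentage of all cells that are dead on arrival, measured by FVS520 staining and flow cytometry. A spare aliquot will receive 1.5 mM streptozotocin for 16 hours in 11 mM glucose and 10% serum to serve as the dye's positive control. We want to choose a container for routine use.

The analysis will use an ordinary live/dead gate on all islet cells. Under these conditions, 1.5 mM streptozotocin kills nearly all cells, including non-beta cells. That would undermine an experiment treating the dose as a selective beta-cell injury, which would need a lower dose and separate counts of each living population. Here the treated aliquot only supplies dead cells for checking a stain. Widespread killing suits that purpose, and the identity of those cells enters no calculation.

1. We will dissolve streptozotocin immediately before use and time the control exposure to finish when the shipped samples are processed.
2. We will collect each sample together with its medium, retaining shed cells, and disperse all islets by the same procedure.
3. Samples will be washed into protein-free buffer and stained with the same FVS520 concentration for the same time. An unstained aliquot will show background fluorescence, and an unshipped, untreated aliquot will locate the living population.
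4. We will exclude debris and doublets, taking care to retain small dead cells. The dead gate will be placed between the dim living population and the bright population in the positive control. If these overlap substantially, we will adjust the staining before analysing shipped samples.
5. The same gate will be applied to both containers. Percentage dead will equal dye-positive single cells divided by all single cells, multiplied by 100. Counting beads will reveal any large difference in recovery.
6. We will calculate the difference between containers within each preparation and report the mean difference with its 95% confidence interval. The positive control will be excluded from this comparison.

We will keep the 1.5 mM control as planned and adopt the container with lower cell death, provided its recovery is comparable. If neither is clearly better, we will use the cheaper one.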